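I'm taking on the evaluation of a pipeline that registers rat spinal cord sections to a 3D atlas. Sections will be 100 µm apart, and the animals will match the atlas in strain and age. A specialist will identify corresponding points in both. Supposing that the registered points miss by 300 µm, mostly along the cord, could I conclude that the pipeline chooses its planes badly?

An unsuitable atlas would be the usual complaint, but strain and age will match.

What bothers me is that the miss is produced jointly and charged to one party. When an unrelated effect pushes a reading the same way as the effect of interest, the latter looks too large. Prussian Blue nanoparticles seem more degraded than they are if their instant, reversible dimming in buffer is lumped in with real breakdown.

The specialist could be my instant dimming. If she picks the wrong level, there will be a lengthwise miss however well the pipeline performs, and she might pick it again on retesting. Expert error can be several times algorithm error in mouse hindbrain. I can only suspect that in cord, but I could end up rewriting a sound plane search.

I'll withhold the conclusion until both have tackled a stack resliced from the atlas with known shifts and warps. She must choose sections herself, blind, and the pipeline must search for planes as usual. Reporting annotator, algorithm and combined errors separately should show whether her marking alone can produce misses of that size.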